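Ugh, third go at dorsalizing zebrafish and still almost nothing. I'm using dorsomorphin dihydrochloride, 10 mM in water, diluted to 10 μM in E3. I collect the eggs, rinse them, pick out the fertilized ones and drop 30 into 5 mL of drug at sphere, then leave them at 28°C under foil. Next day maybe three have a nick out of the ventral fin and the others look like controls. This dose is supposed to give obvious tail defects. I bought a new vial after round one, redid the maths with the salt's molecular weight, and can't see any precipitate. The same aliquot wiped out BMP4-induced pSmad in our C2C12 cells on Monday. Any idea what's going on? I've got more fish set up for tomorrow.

My best bet is the chorion, since you don't mention dechorionating. Dorsomorphin dihydrochloride in water can dorsalize much more weakly with chorions on, probably because less drug reaches the embryo. With them off, 10 μM from sphere should give moderate dorsalization. Your C2C12 result shows the aliquot is active, so don't buy another.

1. Take the chorions off before dosing. Use forceps, or about 1 mg/mL pronase until the first chorions soften, followed by several gentle washes. Keep the embryos submerged in glass or agarose-coated dishes and move them with a fire-polished pipette. Agarose takes up drug, so equilibrate it with dosing solution first.
2. If the effect is still weak, start earlier, at the 4 to 16 cell stage, to give the drug time to accumulate. Weak or late inhibition mostly affects the ventral fin, which fits your nicks.
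3. Buffering may also help. Unbuffered E3 is often slightly acidic, which keeps this weak base charged and less permeant than in culture medium. Use 0.3x Danieau or E3 with 5 to 10 mM HEPES at pH 7.4. Protocols using the free base include DMSO and often leave chorions on, so match that formulation if your dose came from one.

Tomorrow, check the chorion effect by splitting one clutch into chorion on and chorion off, each dosed at 10 μM at sphere in your usual E3. Use about 20 per group, with untreated controls for both chorion conditions, since handling damage can mislead you. If eggs allow, add dechorionated groups with an early start, buffered medium, or 20 and 40 μM.

Look for elongated, ovoid embryos at bud to early somites, then ventral fin loss and short or coiled tails the next morning. For a direct answer, fix a few at shield and stain for pSmad1/5.

If early, dechorionated embryos still barely respond, switch to DMH1 from a DMSO stock, trying 0.2, 1 and 5 μM. It is more selective, whereas pushing dorsomorphin higher brings off-target toxicity.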